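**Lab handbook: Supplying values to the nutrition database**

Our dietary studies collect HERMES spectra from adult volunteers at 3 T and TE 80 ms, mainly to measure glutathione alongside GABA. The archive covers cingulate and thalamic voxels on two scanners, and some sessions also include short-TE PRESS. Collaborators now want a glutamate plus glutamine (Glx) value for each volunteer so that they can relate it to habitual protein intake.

1. Supply PRESS Glx as primary wherever it exists. HERMES estimates often put volunteers in a different order, which can distort dietary correlations.
2. Never fill gaps with rescaled HERMES values. Scaling cannot correct the order, and the bias changes with Glx level.
3. Export HERMES Glx in separate columns marked exploratory, especially for the thalamus. Prefer the GABA difference spectrum and reserve the sum for sensitivity analysis. Although the sum includes all transients without subtraction, its Glx generally has greater relative spread and may follow linewidth. Lower spread does not prove accuracy, however.
4. Before linking dietary records, compute SD/mean and the linewidth correlation for each measure, by region and scanner. Other groups report mixed results, so our own ordering needs checking.
5. Review frequency drift, because it changes how much Glx is co-edited into the difference spectrum.
6. Approve a substitute only if paired sessions give a consistency intraclass correlation above about 0.75, since similar means can hide poor agreement.
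7. Include linewidth and scanner so that collaborators can adjust for both.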